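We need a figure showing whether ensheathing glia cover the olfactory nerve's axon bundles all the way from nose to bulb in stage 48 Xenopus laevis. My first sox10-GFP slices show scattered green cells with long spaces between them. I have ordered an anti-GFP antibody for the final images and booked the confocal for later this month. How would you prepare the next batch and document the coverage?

Order a vimentin antibody too, because those spaces do not establish that the axons are bare. With or without anti-GFP, the reporter typically shows a handful of round, unidentified cells, mostly at the surface. Vimentin brings out the spindle-shaped cells around the bundles, about 300 per nerve and at all depths. Experience varies between labs, so verify that on a few double-stained slices.

Label axons by nasal electroporation of fluorescent dextran roughly three days ahead. After a one-hour fixation, prepare 300 µm horizontal slices and leave them in anti-vimentin (1:250) at 4°C for two nights. Add secondary antibody and counterstain the nuclei.

Scan through the entire nerve, then make anterior, middle, and posterior cross-sections. Score a bundle as wrapped where vimentin-positive processes encircle its axons. A sleeve around the whole nerve is insufficient evidence, since putative fibroblasts form one and may also contain vimentin.

Build the figure around those cross-sections, describing the cells as putative ensheathing glia. Give the green cells a separate panel labeled "sox10-GFP-positive cells."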